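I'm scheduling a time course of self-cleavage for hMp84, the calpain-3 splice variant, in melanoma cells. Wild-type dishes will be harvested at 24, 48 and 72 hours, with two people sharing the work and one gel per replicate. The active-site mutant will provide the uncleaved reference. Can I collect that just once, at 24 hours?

A single harvest presumes that the control has no processing of its own to follow. However, an inactivated protease remains exposed to every other protease in the cell, and their contribution need not be constant.

Your mutant is probably cut in this way. Without matching harvests, you would credit all the later cleavage to hMp84 itself and could greatly overstate autolysis.

Schedule mutant and empty vector at all three times. The mutation removes only self-cleavage, and limited evidence in melanoma cells shows this variant giving substantial full-length protein and similar fragments in either form. Collect attached and floating cells separately, because essentially only the wild type causes detachment, and by 72 hours its protein can be gone from the attached cells while persisting in the floating ones. At each time, calculate fragments over fragments plus full-length signal, and treat only the wild type's excess over the mutant as dependent on its activity.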